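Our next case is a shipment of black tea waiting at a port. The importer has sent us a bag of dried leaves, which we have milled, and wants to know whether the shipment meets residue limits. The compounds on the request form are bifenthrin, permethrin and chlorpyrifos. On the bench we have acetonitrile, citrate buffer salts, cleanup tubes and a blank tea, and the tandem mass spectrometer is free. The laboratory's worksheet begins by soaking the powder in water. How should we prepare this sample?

Before adding water, ask which layer your compounds will end up in. Soaking can be costly when the targets are bases such as atropine and scopolamine. In citrate buffer, at about pH 5 to 5.5, those are more than 99% charged, and they probably stay behind in the water. For them, you would begin with acetonitrile alone.

Now read the request form. Bifenthrin, permethrin and chlorpyrifos are all uncharged at this pH and poorly soluble in water. They strongly favor the organic layer. Meanwhile, water swells the dried leaf and helps the solvent reach residues inside it. So we follow the worksheet.

First, weigh 2 g of powder into a 50 mL tube, add 10 mL of water, and let it stand for 30 minutes.

Second, add the internal standard and 10 mL of acetonitrile, and shake vigorously for about 15 minutes to extract the residues.

Third, add 4 g of magnesium sulfate, 1 g of sodium chloride, 1 g of trisodium citrate and 0.5 g of disodium citrate. Shake at once for a minute so that lumps do not form, then centrifuge for five minutes at about 3,000 × g.

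Fourth, move 6 mL of the top layer into a tube containing 900 mg of magnesium sulfate and 150 mg of primary secondary amine sorbent. These remove leftover water and acidic tea components. Shake and centrifuge again.

Fifth, lightly acidify the cleaned extract with formic acid to keep the residues stable, and measure it against calibrants made in blank tea extract, since tea components alter the response.

Finally, carry a blank and a spiked blank through with the batch, as you always would. If those controls pass, compare each concentration with its limit, allowing for measurement uncertainty, and report to the importer.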